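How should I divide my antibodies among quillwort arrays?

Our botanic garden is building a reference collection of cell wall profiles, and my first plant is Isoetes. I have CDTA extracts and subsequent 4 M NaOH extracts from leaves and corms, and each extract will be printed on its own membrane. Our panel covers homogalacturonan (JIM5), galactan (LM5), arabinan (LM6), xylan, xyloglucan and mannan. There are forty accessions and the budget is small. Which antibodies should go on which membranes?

Run the whole panel on both extracts from a few accessions before deciding. Include leaves and corms, since tissues can differ.

The tempting saving is to assign pectin antibodies to CDTA and everything else to NaOH. In spikemosses, which are relatives of quillworts, that misses most of the pectin signal, because even homogalacturonan is released mainly by NaOH. The mechanism is unknown and the evidence is firmest for a single species, so your plant may or may not follow suit. If it does, the usual layout would put a false absence into your reference collection.

First, add LM19 to the panel and keep JIM5 on the alkali membranes. People often remove JIM5 because it favors partly methyl-esterified homogalacturonan and NaOH removes esters, yet it can still bind material extracted with 4 M NaOH. How well it does so varies among labs. LM19 recognizes the unesterified polymer, so strong LM19 with blank JIM5 tells you that JIM5 is missing it.

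Second, print dilution series and select unsaturated spots corresponding to equal amounts of starting wall. For every antibody and tissue, compute:

Alkali share = NaOH signal / (CDTA signal + NaOH signal)

Third, make your cuts. A share consistently near zero lets you skip NaOH, and one consistently near one lets you skip CDTA. Otherwise, keep both. Apply this to hemicelluloses as well, since mannan and xyloglucan sometimes turn up in CDTA. The share describes signal and cannot be read as a fraction of polymer mass. Nor can the NaOH spots tell you the original ester content.

Fourth, test anything odd by digesting spare membranes with increasing amounts of a polymer-specific enzyme, with buffer alone as the control. A true signal should weaken or vanish.

Finally, if pectin still looks sparse, measure sugars in the unextracted walls, each extract and the final pellet before recording that conclusion. Antibody labeling of sections can also locate pectin that never dissolved.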